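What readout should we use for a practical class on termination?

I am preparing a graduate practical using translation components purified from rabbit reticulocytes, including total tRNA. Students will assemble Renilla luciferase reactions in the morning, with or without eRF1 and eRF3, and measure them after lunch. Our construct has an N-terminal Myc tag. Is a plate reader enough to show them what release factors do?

The standard demonstration predicts dim wells from trapped protein, but ribosomes may not stay stuck until afternoon. They can apparently read past the stop, making longer luciferase with almost normal activity.

Have students also run a Myc blot of both reactions, each with and without RNase A. Higher bands in the omission lanes that outlast the RNase point to extra amino acids and reveal the need for termination. Ensure that the gel resolves the predicted extension, at 0.11 kDa per added codon. This expectation comes from a human system and other results are mixed, so rehearse with your rabbit components.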